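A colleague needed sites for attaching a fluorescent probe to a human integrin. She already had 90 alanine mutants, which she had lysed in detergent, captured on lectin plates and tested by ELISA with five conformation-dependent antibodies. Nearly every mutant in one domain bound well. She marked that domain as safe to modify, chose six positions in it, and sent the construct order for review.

Hold the order until the domain has been tested in cells. These data show retained binding after solubilization and lectin capture, which may alter epitope exposure or select a subset of molecules. A domain that looks tolerant this way can have many impaired mutants when the protein is still associated with membranes.

Stain fixed, permeabilized cells with the same five antibodies and read them by flow cytometry. Above all, include the mutants that passed, since all six choices came from that group. Titrate both assays into the linear range on wild type, and calculate binding as 100 × (mutant − mock)/(wild type − mock). Set aside mutants expressing below about 40% of wild type by a tag or linear epitope. In each format, flag those below 50% with every antibody, provided the panel covers several independent sites.

Choose positions that retain binding in both formats. Replicate any disagreements and check their surface delivery. The evidence for large discrepancies is narrow, and her choices may well stand, but the ELISA alone cannot tell her that.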